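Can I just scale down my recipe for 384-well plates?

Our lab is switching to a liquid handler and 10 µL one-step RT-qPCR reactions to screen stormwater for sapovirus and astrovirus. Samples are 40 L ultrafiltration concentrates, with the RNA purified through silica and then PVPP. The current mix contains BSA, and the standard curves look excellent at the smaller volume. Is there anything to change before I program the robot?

Yes, include T4 gene 32 protein. Clean standards cannot reveal the humic material left in stormwater extracts, and scaling down preserves its concentration. BSA may win back only a cycle, while gene 32 protein can win back several, probably by helping reverse transcription.

Per milliliter of final reaction volume, add 2.5 µL of 10 mg/mL gene 32 protein (25 ng/µL) and 20 µL of 20 mg/mL non-acetylated BSA (400 ng/µL). Put both in the bulk mix, standards included, and start with 2 µL of template per well. Betaine is no substitute and can cause failures.

Experience elsewhere is mixed and the dose is unoptimized, so devote one plate to checking. Spike target RNA into water and your dirtiest extracts, with triplicates of plain mix, each protein, and both. Pick the version with the fewest dropouts and smallest Ct lag behind water, accounting for native RNA.

Then program spiked wells for both viruses in every sample. Lags beyond about two cycles call for dilution or further cleanup and a retest. Negatives that still lag are inconclusive.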